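Injured cells often stop showing the signal that we use to find them. Give cultured mouse inner ear tissue a high dose of cisplatin, and its hair cells nearly lose their marker, MYO7A, probably because protein synthesis stalls. The cells are still there, but a count of stained ones suggests devastation.

Or take zebrafish larvae, whose livers can be outlined by staining their natural biotin. When the liver overproduces the protein UHRF1, that staining disappears with age, probably as specialised functions fail. You could score an existing organ as absent. In both cases, the controls stay visible while the affected group slips from view.

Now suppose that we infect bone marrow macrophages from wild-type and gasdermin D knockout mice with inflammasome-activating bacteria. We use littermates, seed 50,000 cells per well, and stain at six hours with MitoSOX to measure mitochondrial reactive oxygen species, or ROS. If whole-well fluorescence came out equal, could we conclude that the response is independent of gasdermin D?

Ask whether both groups remain equally able to report. A total leaves out whatever has fallen silent, so the harder-hit group reads too low. Our knockouts, like the normal livers, stay visible. Our wild-type cells open gasdermin pores, burst and stop contributing. Half as many cells, each twice as bright, would give a perfect tie, so we couldn't claim independence.

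In the ear and liver, a second label finds the missing tissue. Here we must hold the cells together, and glycine happens to do that without closing the pores. Run the experiment with and without 5 mM glycine, present from an hour before infection through the final read, with uninfected controls for each condition. Confirm that it brings wild-type release of lactate dehydrogenase, our measure of rupture, down to the knockout level. If wild type then reads higher, you have support for a contribution that lysis concealed. If the tie survives matched lysis, you have better evidence against a large contribution at six hours.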